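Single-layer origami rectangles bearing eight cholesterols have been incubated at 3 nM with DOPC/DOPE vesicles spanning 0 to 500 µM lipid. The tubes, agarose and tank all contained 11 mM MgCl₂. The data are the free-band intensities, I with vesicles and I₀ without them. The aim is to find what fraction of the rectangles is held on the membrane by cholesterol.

Rectangles leave the free band through anchoring or through magnesium bridging to headgroups. Thus 1 − I/I₀ = a + b, where a is the anchored fraction and b is the fraction held only by bridges. Isolating a requires eliminating b. Added sodium cannot guarantee this, because it disperses in the wells.

Therefore, exchange the origami into magnesium-free buffer containing 500 mM NaCl, prepare vesicles likewise, and use an ice-cooled gel and running buffer without magnesium. Results differ among labs, so confirm folding microscopically and check that cholesterol-free rectangles remain unshifted at 500 µM lipid.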